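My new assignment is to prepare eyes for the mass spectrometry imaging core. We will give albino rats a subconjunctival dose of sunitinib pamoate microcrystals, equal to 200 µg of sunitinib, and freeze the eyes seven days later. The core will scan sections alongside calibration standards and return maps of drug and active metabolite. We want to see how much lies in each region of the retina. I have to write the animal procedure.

The usual choice would be a generous bleb of around 100 µL, to bathe as much sclera as possible, and it would cost me most of the drug I want to image. At one week, albino rat retina holds roughly a twentieth as much from that volume as from the same dose in 5 µL. Scanning sections does nothing to change what is in the tissue, and faint regions could drop below detection. I cannot predict the pattern across the map from this, but I know which way the overall level will go.

So my procedure runs as follows.

First, I check the loading on the batch record. Crystals that are 50% drug let me carry 200 µg in 400 µg of powder, or 5 µL at 80 mg/mL. A 7% preparation would need around seven times the volume, which rules it out.

Second, I make up saline with 0.5% methylcellulose and 0.04% polysorbate 80, and bring 8 mg of crystals to 100 µL as a stock for the session. I do this immediately before injecting. Polysorbate can dissolve crystals or disturb their size distribution within a day, so leftovers get discarded.

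Third, I confirm that the mixed stock passes through a 27-gauge needle in repeatable doses. Blockage or uneven delivery would justify thinning it, but only to the smallest volume that works.

Fourth, I deliver the entire dose in 5 µL at a posterior site and record the clock position so that the core can orient the sections. Posterior placement is serviceable for the retina, although its superiority is unproven.

Finally, I collect the eyes on day 7 and freeze them promptly. If the core later wants other days or pigmented rats, where the benefit is not established, I will first compare small and usual volumes with matched drug and excipient masses in several animals each. For this run, every treated eye gets 5 µL.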